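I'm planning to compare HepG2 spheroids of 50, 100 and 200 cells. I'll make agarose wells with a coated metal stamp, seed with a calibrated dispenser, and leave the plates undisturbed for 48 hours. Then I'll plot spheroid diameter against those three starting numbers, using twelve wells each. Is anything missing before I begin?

Your horizontal axis assumes that everything released above a slope ends up at its foot. Yet a slope can stop things by its shape alone, and waiting does little for an object resting on a ledge.

Lifting the stamp can tear such ledges into the agarose. Any cells on them count toward your axis but add nothing to the diameter, so you would overstate how many cells make a spheroid of a given size.

Neither the coating nor the two days is sure to protect you. Early evidence suggests that between a tenth and a half of the cells can lodge on these non-adhesive walls, with most remaining beyond 48 hours. Your three numbers are therefore maximums. For each dose and casting batch, seed a few spare wells with fluorescent cells and focus from the rim downward at a fixed early time. Subtract the cells outside the aggregate from those delivered, and plot against that figure, listing the seeded number separately.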